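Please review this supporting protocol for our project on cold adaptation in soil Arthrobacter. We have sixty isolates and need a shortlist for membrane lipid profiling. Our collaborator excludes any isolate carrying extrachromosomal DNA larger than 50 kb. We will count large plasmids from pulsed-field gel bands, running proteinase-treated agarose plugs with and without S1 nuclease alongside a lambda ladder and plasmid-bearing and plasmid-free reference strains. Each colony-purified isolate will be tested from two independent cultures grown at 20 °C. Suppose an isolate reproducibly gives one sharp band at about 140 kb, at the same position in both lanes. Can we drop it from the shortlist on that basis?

The exclusion rule covers any extrachromosomal DNA above 50 kb, so I need to know whether this band is extrachromosomal and whether its apparent size is real. S1 converts supercoiled circles into linear molecules, which normally changes their migration. A band that stays put was probably linear already. That is plausible in Arthrobacter, where linear plasmids occur, and proteinase would remove the terminal proteins that could hold one in the well. A circle broken during preparation would also run at its full linear length. Either way, the lambda ladder applies, and a sizing error of 10 or 20 kb is small beside the 90 kb margin.

Could it be chromosomal debris? Random breakage of a chromosome of 4 to 5 Mb gives a smear, or a compression zone where the gel stops resolving. It would not give the same sharp 140 kb fragment in two cultures, and the ladder and plasmid-free reference would expose compression. A small supercoiled plasmid migrating anomalously should shift with S1.

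An integrated prophage producing linear genomes is the more interesting alternative. If I assume about 10⁸ cells per lane, a single-copy 140 kb element supplies roughly 15 ng, enough for a clear band. Spontaneous induction in perhaps one cell in ten thousand, at a hundred genomes each, supplies a hundredth of that. The induction rate is a guess, but free particles would mostly be discarded when the cells are harvested, and 140 kb is well above the usual size of temperate phages. I would need both an unusually large prophage and unusually heavy induction in two cultures at a mild growth temperature. Colony purification also makes a persistent contaminant unlikely.

The risk of wrongly excluding this isolate is small. I would record a probable linear plasmid of about 140 kb and drop the isolate from the shortlist without further testing.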